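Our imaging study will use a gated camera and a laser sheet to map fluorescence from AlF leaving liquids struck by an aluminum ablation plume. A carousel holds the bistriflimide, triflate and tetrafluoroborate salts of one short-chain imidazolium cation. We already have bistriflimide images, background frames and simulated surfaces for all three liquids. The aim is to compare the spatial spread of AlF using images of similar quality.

We will measure each anion's response before allocating camera frames. In a high-fluence pilot, each liquid will alternate with bistriflimide at identical fluence and camera gain. We will subtract background, sum a fixed image region, and integrate over delay, stopping before AlF returns from the walls. Dividing by the bistriflimide integral gives r.

Simulated fluorine exposure will not set the allocation, because it would rank the other two liquids backward. Triflate looks much like bistriflimide at the surface but should be ten or more times dimmer. Tetrafluoroborate exposes much less fluorine but should be about as bright as bistriflimide. Using a camera does not alter that chemistry, although these expectations come from one apparatus and our pilot will take precedence.

Frame counts will scale as 1/r where signal shot noise dominates and as 1/r² where background dominates. A provisional triflate ratio of 0.07 therefore calls for about 14 or 200 times the reference count. We will compare spatial widths only at similar signal-to-noise, since faint edges lost in noise can make a cloud look narrow.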